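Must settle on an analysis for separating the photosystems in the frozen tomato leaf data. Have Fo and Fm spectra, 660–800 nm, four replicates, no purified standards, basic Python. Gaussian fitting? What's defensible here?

Use band integration and the Fm minus Fo difference spectrum as your main analysis. Gaussian fitting is hard to defend alone, because the bands overlap and reabsorption in leaves distorts their shapes.

Subtract the background, correct for detector response if you can, and calculate Fv = Fm − Fo before any normalising. This needs both spectra from the same disc, position and settings. Integrate 680 to 700 nm for PSII and 10 nm around your Fv/Fm minimum, probably near 750 nm, for mostly PSI. PSII's share is smallest there, rising again as its tail outlasts the PSI band. Report the band ratio and each band's Fv/Fm per replicate, showing all four points with the mean and standard deviation. NumPy is enough.

To separate further, scale Fv to match Fo at 680 to 690 nm, where PSI emits little, and subtract it from Fo. The remainder estimates directly excited PSI, assuming PSII-driven emission keeps its shape between Fo and Fm. It should be a smooth band near 735 nm without substantial negative values. Call Fv "PSII-driven emission", since it includes spillover to PSI, and don't read either component as photosystem abundance.

To distinguish PSII's tail from spillover, fit R = Fv/Fm over 730 to 780 nm with SciPy's curve_fit: R(λ) = γ·R690 + (1 − γ)·RI, where PSII's share is γ = (a + bλ)/Fm(λ). Fit a, b and RI (pure PSI's Fv/Fm). The linear tail is approximate, so check that the fit reproduces the trough, with RI below it.

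If the spectra came from different discs, stick to band ratios within each spectrum. If a reviewer wants Gaussians, fit Fo and Fm together with shared positions and widths as a supporting check.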